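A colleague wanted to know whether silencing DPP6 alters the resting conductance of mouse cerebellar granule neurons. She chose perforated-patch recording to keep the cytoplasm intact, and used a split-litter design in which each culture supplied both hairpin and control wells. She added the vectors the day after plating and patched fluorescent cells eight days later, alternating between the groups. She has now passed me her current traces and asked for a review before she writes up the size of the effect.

Repeat the recordings 14–18 days after plating, keeping the groups interleaved. First confirm that controls fire repetitively and that their resting potential and input resistance have levelled off. At day 9 these neurons are still changing electrically, and DPP6 knockdown alters conductance much less than it does at two weeks. Perforated patching and littermate controls make the comparison cleaner, but neither recovers an effect that has yet to develop. The timing evidence is qualitative and from one laboratory, so check it by piloting both groups around days 10, 14 and 18.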